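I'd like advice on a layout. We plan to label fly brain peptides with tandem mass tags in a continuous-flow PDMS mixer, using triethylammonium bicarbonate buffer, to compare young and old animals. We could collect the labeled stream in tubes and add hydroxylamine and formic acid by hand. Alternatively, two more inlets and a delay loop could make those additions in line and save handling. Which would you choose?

The reagents are identical in your two layouts, but the second puts them in a new material with no headspace. Such a move can expose side reactions that never mattered at the bench, and any gas formed stays in the liquid's path.

In your loop, that could disturb flow and reduce delivery from some samples, mimicking an effect of age.

I'd take the tubes, where hydroxylamine remains appropriate. Within PDMS chambers, hydroxylamine followed by formic acid can bring bubbling and darkened channels. The cause is uncertain, and I can only suspect that a flowing mixer would do likewise. If you later need everything in line, switch to Tris, which avoids this in chambers even with your buffer. Start at 50 mM final, pH 8, allow an hour with mixing, and only then bring formic acid to 5%. Inspect a peptide-free run for bubbles and discoloration before loading samples.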